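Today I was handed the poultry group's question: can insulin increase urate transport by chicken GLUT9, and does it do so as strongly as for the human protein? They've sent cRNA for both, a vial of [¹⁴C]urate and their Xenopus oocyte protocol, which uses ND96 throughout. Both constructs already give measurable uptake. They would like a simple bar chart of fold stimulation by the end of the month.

There's no receptor cRNA in the box, so I'm borrowing the oocyte's receptor. That makes potassium my first concern. The 2 mM in their buffer could flatten a severalfold effect, and I might wrongly call the bird protein insensitive.

I'll leave expression in ND96, then wash into a batch made with 98 mM NaCl and no KCl, otherwise unchanged. The cells will stay potassium-free through half an hour of insulin (50 nM to 1 μM) and an hour of tracer at 25°C, provided uptake remains linear. I don't know how the chicken protein behaves, so I'll test their buffer too, with separate vehicle and water-injected groups for each solution.

Fold stimulation alone won't do. If losing potassium raises one species' baseline more, an identical gain will look weaker. After background subtraction, I'll plot both stimulated divided by basal and stimulated minus basal.

Any flat result needs a phospho-Akt blot showing that the signal arrived. I'll also label each chart with its buffer and explain that these artificial conditions can't predict effect sizes in hens.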